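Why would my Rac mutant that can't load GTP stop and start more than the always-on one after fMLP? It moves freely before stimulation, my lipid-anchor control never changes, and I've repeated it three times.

Most likely you're watching it bind GEFs, since stops can reflect binding to any slow partner, including an activator. If your mutant is T17N, it holds nucleotide poorly and binds exchange factors without being activated, which is why it acts as a dominant negative. fMLP recruits and activates GEFs such as P-Rex1 and Vav at the membrane, giving it new places to stop. The always-on mutant is already loaded and mainly binds effectors and GAPs, which may hold it still less often.

Three repeats, free movement at rest and an unchanged lipid anchor all argue for a real, Rac-specific response, though they don't identify the partner. Trapping by GEFs may not hold in every system, so check it in your cells.

First compare stop durations, total time arrested and stops per second of mobile time in your existing movies. A molecule that stays stopped has fewer chances to stop again, so the always-on mutant could score fewer events while spending longer bound.

Then test the GEF idea by adding W56F to your mutant, which disrupts recognition by several Rac GEFs. A quicker but less specific test is 100 nM wortmannin for 15 to 30 minutes before fMLP, since much of the GEF recruitment depends on PIP3. Fewer stops would support the idea. If they persist, or to identify the GEF responsible, try knocking down P-Rex1 or DOCK2.

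Keep expression low and include wild-type Rac, because too much T17N suppresses the response you're measuring. Use unstimulated wild-type, rather than this mutant, as your reference for few stops.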